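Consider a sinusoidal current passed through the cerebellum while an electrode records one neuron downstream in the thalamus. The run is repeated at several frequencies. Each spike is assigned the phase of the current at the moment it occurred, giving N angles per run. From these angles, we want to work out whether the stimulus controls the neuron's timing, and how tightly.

A field polarizes a neuron according to its orientation. Folding points Purkinje cells in opposing directions, so different groups should be excited on opposite half-cycles. Their convergence is the probable, though unproven, reason that thalamic spikes often form two peaks, particularly at the most effective frequencies.

Let a fraction p of the phases θ cluster at μ and the rest at μ + π, each with Gaussian spread σ. Because exp(iπ) = −1, the ordinary phase-locking value for large N is

PLV1 = |mean(exp(iθ))| ≈ |2p − 1| exp(−σ²/2).

An even split gives zero however sharp the peaks, and a 2:1 split leaves a third. Now double each angle. The centers become 2μ and 2μ + 2π, which coincide, so

PLV2 = |mean(exp(2iθ))| ≈ exp(−2σ²).

The split has dropped out. We therefore plot the histogram and compute both scores at every frequency, and judge responsiveness from the larger.

When p = 1, PLV2 can be high but stays below PLV1. Hence a significant response is bimodal only if PLV2 exceeds PLV1. Broad, unequal peaks can fail that test, so the label describes shape rather than wiring. Doubling also doubles the spread, so show the two tuning curves separately, alongside the fraction of bimodal cells.

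For independent, uniform phases, each score exceeds r with probability about exp(−Nr²). The 1% level is thus 2.1/√N for either and 2.3/√N for their maximum, making 4.2/√N conservative. Allow for multiple frequencies, vary the cutoff, and check chance using false periods unrelated to the stimulus or its harmonics.

Finally, artifact harmonics or spike loss at both current extremes can also produce two peaks. Subtract a moving cycle-averaged template and compare spike waveforms across phases. A real delay τ adds 2πfτ to the phase at frequency f, so each peak's unwrapped slope divided by 2π should be plausible, around 5 ms in rats.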